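A hasty reader of a mouse tracing experiment would assign every unlabelled cortical neuron to the class projecting within the forebrain. Yet small tracer injections into descending pathways miss the earliest-born neurons. Filing these by exclusion can reverse the apparent birth order of the classes.

Likewise, soon after a mouse heart attack, a fluorescent reporter for the activation protein αSMA misses most fibroblasts containing that protein, probably because it lags. The "negative" fraction is full of activated cells. In both cases, a tool's omissions are mistaken for a biological category.

**Worked case**

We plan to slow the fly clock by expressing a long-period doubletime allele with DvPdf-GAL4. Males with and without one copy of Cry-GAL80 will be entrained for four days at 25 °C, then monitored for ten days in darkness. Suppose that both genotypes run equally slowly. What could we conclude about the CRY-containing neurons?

Here too a category is defined by what a tool leaves behind, and anything it misses joins the remainder unnoticed. GAL80 corresponds to the tracer or reporter, and neurons still expressing the allele to the supposed negatives. We would credit CRY-negative cells with setting the period, and wrongly exclude CRY-positive ones.

Which cells escape must be learned by imaging. In this pairing, only the fifth small ventrolateral neuron (s-LNv) and one CRY-positive dorsolateral neuron lose expression. The four PDF-positive s-LNvs retain it although they contain CRY, as apparently do the CRY-negative dorsolateral cells. The long period could thus still arise in PDF neurons. Confirm the pattern with GFP and PDF staining beside siblings lacking GAL80, then test those neurons by adding Pdf-GAL80, which blocks this driver in them.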